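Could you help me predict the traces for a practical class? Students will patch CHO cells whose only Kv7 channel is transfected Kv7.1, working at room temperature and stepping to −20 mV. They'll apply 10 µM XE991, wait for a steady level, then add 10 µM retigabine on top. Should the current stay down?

Yes, though an opener applied over a blocker always makes me stop and think, because suppressed activity is seldom zero. For the remainder to produce a comeback, some channels must escape block, and the second drug must be able to boost them.

Both conditions can hold with Kv7.5-containing channels. Your XE991 dose may leave around half their current, which retigabine can push past the starting level, whereas Kv7.4 hardly recovers. Findings vary between labs, so anyone using Kv7.5 should measure the block before blaming another target.

Your cells, however, have only Kv7.1, which retigabine doesn't activate. Whatever current escapes XE991, the opener cannot enlarge it. Keep both drugs at 10 µM, run the class as written, and tell the students to expect a fall with the blocker and no recovery with retigabine.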